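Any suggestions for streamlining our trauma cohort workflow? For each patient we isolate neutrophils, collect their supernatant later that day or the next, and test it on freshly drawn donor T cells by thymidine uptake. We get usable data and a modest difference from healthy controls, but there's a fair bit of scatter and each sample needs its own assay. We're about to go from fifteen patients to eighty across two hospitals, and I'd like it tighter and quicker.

I would freeze the supernatants and test them in batches against one bank of cryopreserved T cells. Changing donors and assay days probably causes much of your scatter, and this turns eighty assays into a handful.

Fix the collection time too, since it can change the size and even the direction of the effect. Neutrophils can release a T cell stimulatory activity within minutes, whereas their arginase takes about two to three days to deplete enough arginine to suppress. Your current supernatants may therefore be measuring mainly stimulation. Trauma neutrophils may behave differently, so first compare 4, 24, 48 and 72 hours in a few patients and controls, with and without the arginase inhibitor nor-NOHA at 1 mM from the start, including inhibitor-only wells. A reasonable standard is 2 million neutrophils per mL for four hours, unless your existing data or this pilot show that the effect you want needs longer.

Use the same sampling window after injury, anticoagulant, isolation kit and serum lot at both hospitals, and start within two hours of the draw. Record purity and viability, spin twice to remove cells and debris, and store single-use aliquots at minus 80. Process healthy controls identically at each site.

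Bank T cells or PBMCs from two or three donors, using leukocyte cones or leukopaks, and test every sample against each donor separately. Rest thawed cells overnight, then plate 100,000 per well in triplicate. Pilot 25% and 50% supernatant, adding undiluted if arginine depletion is your interest, and titrate anti-CD3 with anti-CD28 to a submaximal response, because strong stimulation can hide modest effects in either direction. Keep thymidine, which already works and scales well, pulsing with 0.5 to 1 microcurie for the last 16 hours of a three-day culture.

Mix patients, controls and hospitals on each plate, and fill the outer wells with PBS. Include unstimulated cells, stimulated cells in cell-free medium processed like the supernatants, and an aliquot of one pooled reference supernatant. Express results relative to that plate's stimulated control, use the reference to track drift, and count each patient once in the analysis.

Before switching, compare fresh and frozen portions of five or six supernatants, and check that the thawed T cells respond well. If freezing loses the activity, run fresh supernatants against the banked cells, which still removes donor variation. If the second hospital cannot isolate neutrophils reliably, courier blood at room temperature to one laboratory and match the delay across sites.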